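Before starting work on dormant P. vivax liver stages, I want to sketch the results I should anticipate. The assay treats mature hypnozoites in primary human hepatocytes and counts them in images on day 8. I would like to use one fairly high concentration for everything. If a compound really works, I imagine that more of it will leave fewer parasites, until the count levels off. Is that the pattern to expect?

I can expect that while the hepatocytes stay healthy. Once a dose harms them, hypnozoite counts often rise again, so my one high concentration could make a working compound look useless. I should therefore read host nuclei first in every well. If they are down by about 20% or more, the answer is still open, however many parasites I see, and the compound needs a dilution series. This is insurance and may turn up few extra hits. I will decide on activity from the doses at which nuclei remain intact.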